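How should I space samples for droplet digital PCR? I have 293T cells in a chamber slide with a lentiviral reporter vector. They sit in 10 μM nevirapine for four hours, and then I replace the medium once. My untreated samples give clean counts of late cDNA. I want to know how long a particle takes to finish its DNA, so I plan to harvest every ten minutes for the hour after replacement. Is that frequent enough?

Your droplet counts reflect both the wait for synthesis to resume and the synthesis itself. After that dose, suppression can outlast the medium change by hours, so expect a flat or shallow first hour, which cannot give you a copying time. Evidence beyond these conditions is thin, and you should check your own chambers. Sample hourly and the next day, alongside untreated and continuously drugged cells given matching medium changes. Start your clock at replacement only if counts promptly pull away from the drugged control, with a slope comparable to the initial untreated rise.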